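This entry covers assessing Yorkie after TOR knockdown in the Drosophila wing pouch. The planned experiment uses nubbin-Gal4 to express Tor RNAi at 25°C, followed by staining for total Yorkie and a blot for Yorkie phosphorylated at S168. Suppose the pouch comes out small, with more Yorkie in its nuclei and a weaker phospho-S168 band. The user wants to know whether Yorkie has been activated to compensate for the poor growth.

**Problem.** These signs do not establish activation. Low TOR in the pouch makes Yorkie more nuclear and less phosphorylated at S168 while its targets fall. Strong inhibition removes about half of its binding at the diap1 enhancer.

**Procedure.**

1. Repeat the cross with several transcriptional reporters, including fj-lacZ and 2B2C-lacZ, one per cross.
2. Run driver-only and Yorkie RNAi controls with the same driver and temperature. Exclude any reporter that the Yorkie knockdown does not lower.
3. Compare reporter signal within the pouch. The pattern is not evident in hinge or body wall.
4. Read localization and phosphorylation only beside those results. DIAP1 staining can add support, since it still tracks Yorkie output when TOR is low.

**If ex-lacZ looks normal.** It can miss Gal4-driven TOR inhibition at 25°C yet respond to the stronger inhibition at 29°C, so do not let it settle the question alone.

**Decision.** When the validated reporters fall, record reduced Yorkie output and drop the claim of compensatory activation.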